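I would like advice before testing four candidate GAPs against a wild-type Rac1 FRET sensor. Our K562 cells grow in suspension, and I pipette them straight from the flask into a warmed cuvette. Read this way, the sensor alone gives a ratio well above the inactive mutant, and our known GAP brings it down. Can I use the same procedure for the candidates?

A GAP is detectable only when the sensor starts with activity to lose. Trypsinizing adherent cells can remove that activity, as happens with TC10, and then GAPs must be measured in attached cells. Your K562 cells already grow in suspension and undergo no detachment, and your controls show room for a decrease. Go ahead with the cuvette. Subtract a sensor-free blank, divide acceptor emission by donor emission, and compare each candidate with sensor alone over at least three independent transfections. Keep your existing controls in every run.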